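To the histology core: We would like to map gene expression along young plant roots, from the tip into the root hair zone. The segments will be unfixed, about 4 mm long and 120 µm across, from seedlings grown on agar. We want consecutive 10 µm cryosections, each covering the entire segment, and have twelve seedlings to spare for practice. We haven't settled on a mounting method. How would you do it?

Your segments are over thirty times longer than they are thick, and you need each cut to stay within them from end to end. Anything of that shape leaves a plane after the slightest tip or bend, and a mold fixes only the shape of the medium around it.

For these roots, a 1° slope means a 70 µm drop, leaving about five complete sections out of twelve. The rest would miss one end, so you could lose the very comparison between zones that you want. We suspect that ordinary molding would cost you sections, though we can't say how roots will settle.

We suggest borrowing a method for thin worms, in which the frozen specimen is re-embedded on OCT already cut flat on the chuck. We would section a plain bed, lock the head angle and mark the chuck's rotation. We would then free a root from its OCT while cold, lay it in full contact with the bed, add a little chilled OCT and freeze immediately. The chuck goes back at its mark.

The limited reassurance about RNA comes from fixed worms and doesn't establish safety for unfixed roots. Please send the spares first. We will compare RNA integrity with and without re-embedding, pooling two or three roots per extraction, and check that both ends emerge within a few sections of each other.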